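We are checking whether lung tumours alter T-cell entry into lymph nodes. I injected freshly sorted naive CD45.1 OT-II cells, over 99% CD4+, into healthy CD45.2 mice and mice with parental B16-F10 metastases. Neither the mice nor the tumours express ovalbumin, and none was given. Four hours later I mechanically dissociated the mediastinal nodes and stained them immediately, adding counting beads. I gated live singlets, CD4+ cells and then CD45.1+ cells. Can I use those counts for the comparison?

Yes, you can. A CD4 gate becomes misleading when activated donors spend days with persistent antigen, as in a tumour they recognise, and yield a sizeable CD4-negative population. Your cells are naive, have no ovalbumin to respond to, and were recovered after four hours. That cause is absent, so keep your gates.

1. Apply the same boundaries to both groups, checking that the CD45.1+ population separates clearly from host cells.
2. Calculate donors per tube as donor events divided by bead events, multiplied by the number of beads added.
3. Divide by the fraction of the node suspension that you stained to obtain donors per sample.
4. Express this as a percentage of the injected dose, particularly if you used several cell preparations.
5. Compare the groups with each mouse as one replicate, and report the difference with a confidence interval.

Show total node cellularity as well, because tumour-draining nodes may be enlarged. Also check the raw event numbers, since healthy mediastinal nodes are small and a count of 100 events carries about 10% sampling error.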